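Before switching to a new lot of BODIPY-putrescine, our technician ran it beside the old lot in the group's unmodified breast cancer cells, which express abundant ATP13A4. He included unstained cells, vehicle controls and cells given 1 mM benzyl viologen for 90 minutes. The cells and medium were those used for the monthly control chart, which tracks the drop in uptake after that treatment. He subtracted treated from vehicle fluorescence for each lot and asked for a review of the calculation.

The calculation is appropriate. Such a subtraction misleads when the blocker does not inhibit the uptake being measured. That can happen when benzyl viologen is borrowed from a responsive line and applied to different cells that overexpress ATP13A4. He has made no such transfer. He is measuring native uptake in the very cells and medium for which the control chart documents inhibition, so he has no reason to change blockers.

He should finish the lot check in the normal way. For each lot, he should subtract unstained background from the mean fluorescence of live single cells and take vehicle minus treated signal. Dividing that difference by the corrected vehicle signal gives the fraction inhibited, which helps separate a simple change in brightness from a change in probe behavior. He can accept the new lot if replicate values meet the laboratory's existing limits and viability is comparable between tubes.

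The record should call the quantity benzyl viologen-sensitive uptake. Assigning it specifically to ATP13A4 would take genetic evidence, which a reagent check does not require.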